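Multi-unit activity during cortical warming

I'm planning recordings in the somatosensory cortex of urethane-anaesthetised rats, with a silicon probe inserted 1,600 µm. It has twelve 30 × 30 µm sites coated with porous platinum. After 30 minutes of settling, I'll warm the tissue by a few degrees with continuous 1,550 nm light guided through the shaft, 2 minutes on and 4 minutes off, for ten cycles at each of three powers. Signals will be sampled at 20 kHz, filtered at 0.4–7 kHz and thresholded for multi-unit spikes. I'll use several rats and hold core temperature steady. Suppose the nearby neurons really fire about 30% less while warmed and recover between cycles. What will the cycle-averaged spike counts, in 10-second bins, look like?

I'll first compare the heating time with the bins. Tissue thermal diffusivity is roughly 0.14 mm²/s, so heat spreads over half a millimetre in about two seconds, with a slower tail over tens of seconds. Two minutes should give a plateau, and four minutes should allow cooling.

Could light at the platinum create false spikes? A 1,550 nm photon carries 0.8 eV, below silicon's 1.1 eV bandgap and far below what photoemission from platinum needs. Absorption can still shift the electrode potential, but steady illumination produces a slow offset that the 400 Hz high-pass removes. Switching might add a few crossings. At an illustrative 50 spikes per second, a bin holds 500 and loses 150 during warming, so those transients could only modestly affect the edge bins.

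I also wonder about detection at a fixed threshold. Three degrees changes thermal noise amplitude by only about 0.5% directly, and electrode impedance by perhaps several percent. Warmer spikes can be slightly narrower and smaller, which could deepen the measured dip somewhat, while background crossings would dilute it. Neither should erase a 30% fall.

I expect a rounded, roughly rectangular trough. Counts should fall over the first one to three bins, stay near 70% of baseline for the rest of the twelve illuminated bins, and recover over the first few of the twenty-four dark bins. Lower powers and more distant sites should show shallower troughs.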